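A blot for stress signalling can look entirely normal in cells that a missing gene keeps under mild, permanent stress. A sudden dose of a stress-inducing drug gives a clear signal, yet the chronic state takes a sensitive reporter to detect, possibly because feedback has turned the usual markers down.

The general point is that a system already exposed to a challenge may respond less than a fresh one, which makes its silence hard to interpret.

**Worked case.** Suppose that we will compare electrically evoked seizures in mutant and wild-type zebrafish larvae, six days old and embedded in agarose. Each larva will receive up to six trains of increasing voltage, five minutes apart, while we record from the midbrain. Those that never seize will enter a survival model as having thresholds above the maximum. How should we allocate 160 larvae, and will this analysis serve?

A larva on its sixth train is, like the stressed cell, no longer fresh. Its quiet recording, like the blank blot, could reflect adaptation. The model would then inflate thresholds, most of all in the genotype that adapts most. A more sensitive readout would not help here, however, because the seizure itself would be missing. The schedule has to change.

In fruit flies, subthreshold trains can apparently prevent later seizures despite five-minute rests, and unequally across genotypes, so non-responders need not have high thresholds. Whether fish do likewise must be tested.

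Find the typical responder's threshold in a pilot. Then randomise each genotype between the full ladder and one starting comfortably above that threshold, with the same maximum, giving four groups of forty. Make the fraction seizing the primary outcome, expecting to detect only large schedule effects. Fit the survival model only if each genotype's fractions agree across schedules.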